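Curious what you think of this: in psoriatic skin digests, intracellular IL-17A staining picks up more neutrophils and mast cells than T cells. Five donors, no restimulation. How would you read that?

I'd read it as showing which cells carry IL-17A, which may differ from which make it. Neutrophil and mast cell staining is common in psoriatic skin. Mast cells can take up and store IL-17A, while neutrophils generally have little or no transcript and their production remains disputed. T cells secrete it promptly, so without restimulation and a secretion block you will miss most of them.

Some of the signal could also be artefact, since both granular cell types are autofluorescent and sticky after permeabilization. Five donors would reproduce that too. Use Fc block and serum, set an FMO for each population, and confirm with a second monoclonal against a different epitope. Heparin in the staining buffer can reduce charge-based binding.

Next time, split the digest three ways: untreated, brefeldin alone, and four hours of PMA (50 ng/ml) and ionomycin (1 µg/ml) with brefeldin. Gate on CD3, since stimulation and digestion can both reduce CD4. I'd expect T cells to emerge strongly while mast cells barely change. Judge neutrophils in the unstimulated tubes, because PMA kills many of them. Permeabilized staining also detects any surface-bound IL-17A, even with brefeldin, so stain an aliquot intact and cold to see whether that contributes.

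To settle the source, run IL17A qPCR on sorted, unstimulated populations, or RNAscope with CD3, tryptase and MPO staining if yields are poor. Transcript in T cells, with only validated protein in the others, would support uptake or surface capture.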